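A structural biologist might reasonably assume that setting muscle in resin locks its filaments at their natural separation. In fact, processing into Technovit 9100 can narrow that separation so much that an X-ray analysis aimed at the native value misses the signal. Soft material can move during the very treatment intended to hold it still.

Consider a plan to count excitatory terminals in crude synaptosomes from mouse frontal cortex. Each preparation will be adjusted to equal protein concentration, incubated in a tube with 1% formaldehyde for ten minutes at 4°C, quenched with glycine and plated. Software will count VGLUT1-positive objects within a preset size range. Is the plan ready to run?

The fixative, like the resin processing, acts before anything is measured, and the size range, like the X-ray search, assumes that nothing has moved. Suspended particles, though, can gather together. Small groups would count as single terminals and large ones would be discarded, lowering the count and possibly biasing the sample. An X-ray search can be shifted, but widening this size range would not separate the terminals.

The preparation must therefore change. Formaldehyde clumps synaptosomes even under these mild conditions, probably because crosslinking outlasts the quench. Use the crosslinker EGS at 2–2.5 mM in PBS for ten minutes, followed by 50 mM glycine. An hour on positively charged glass secures the negatively charged particles without centrifugation. Since unfixed synaptosomes also stick together, work promptly, pellet sparingly, and co-stain for the inhibitory marker VGAT. Objects positive for both markers suggest remaining aggregates.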